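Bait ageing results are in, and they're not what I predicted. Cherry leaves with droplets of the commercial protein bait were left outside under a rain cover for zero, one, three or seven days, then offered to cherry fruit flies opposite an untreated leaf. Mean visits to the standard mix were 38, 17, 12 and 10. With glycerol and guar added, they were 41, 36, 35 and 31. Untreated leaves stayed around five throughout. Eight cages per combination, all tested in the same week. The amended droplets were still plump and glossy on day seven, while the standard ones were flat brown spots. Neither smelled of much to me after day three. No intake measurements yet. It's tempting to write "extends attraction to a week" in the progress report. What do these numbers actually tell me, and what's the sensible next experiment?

The amended bait keeps getting visits for longer, but you can't yet say that it stays attractive by smell. At day seven it retained about 76% of its fresh count, against 26% for the standard. My best bet is moisture, since glycerol holds water and a soft droplet is easier to feed on and worth revisiting. Gloss, feeding on glycerol itself and slower volatile release could also contribute. Your nose can't settle what the flies detect.

Next, age the baits for seven days and compare five treatments: amended bait, standard bait, standard bait rewetted to its original weight just before testing, equally aged glycerol and guar without bait, and fresh standard bait. Keep the untreated leaf opposite and use eight cages each, with every treatment represented each day. Standardise fly age, sex and food deprivation, and provide a water wick so that thirst doesn't dominate. Weighing spare droplets on foil will tell you how much water to replace.

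Your flies may visit any plump droplet regardless of food value, so also offer the aged amended bait directly opposite plain agar droplets of the same size. It needs to win that pairing before you claim attraction beyond that of a moist, visible object.

If rewetting restores visits, drying explains most of the loss, although water can also revive odour release. If the bait-free droplets rival the amended bait, moisture, gloss or the additives are enough. If both stay low, better preservation of the bait becomes likelier. To test odour directly, repeat with the droplets hidden behind mesh, out of reach, opposite an equally moist blank.

Record first arrivals, repeat visits and feeding time separately, because a few returning flies can inflate counts. Food dye in the droplets gives you a quick check of how many fed. Longer feeding life would be valuable even without longer attraction.

For the report, I'd write: "After seven days outdoors under rain cover, amended bait received about three times as many visits as standard bait in cage assays (means of 31 and 10, eight cages each). Intake and the mechanism remain to be tested."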